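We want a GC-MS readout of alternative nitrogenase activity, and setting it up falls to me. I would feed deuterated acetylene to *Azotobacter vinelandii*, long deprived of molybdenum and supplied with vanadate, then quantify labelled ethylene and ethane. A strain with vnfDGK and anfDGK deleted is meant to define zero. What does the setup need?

The label tells me that a product came from acetylene, but not which protein made it. Starved this way, the deletion strain produces roughly its parent's ethylene and ethane, so zeroing on it would remove real signal, whatever the detector.

I will first run both strains with and without 1 µM Mo, beside cell-free vials, checking that ethane at about half a percent of ethylene is detectable. Only a depleted mutant at background beside an active parent can define zero. Otherwise I will zero on the cell-free vials and leave the ethane unassigned without other evidence.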